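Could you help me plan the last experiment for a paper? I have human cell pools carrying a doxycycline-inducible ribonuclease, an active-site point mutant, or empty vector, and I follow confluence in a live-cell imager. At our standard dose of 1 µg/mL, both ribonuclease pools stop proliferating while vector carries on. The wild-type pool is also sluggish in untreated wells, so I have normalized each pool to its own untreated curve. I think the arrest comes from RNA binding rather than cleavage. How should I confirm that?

Undo that normalization first, because the untreated wells may hold your result. Inducible promoters leak, and a little ribonuclease can cut a lot of RNA. At full induction, even a badly impaired mutant may cut enough to arrest cells, so shared arrest cannot establish that cleavage is dispensable.

1. Make fresh, independent pools in tetracycline-free serum, since passaging favors cells that have silenced the enzyme.
2. Seed equal viable counts and verify them in the first images.
3. Compare growth rates without doxycycline, using untreated vector as the reference. If only wild type is reproducibly slow, that supports dependence on cleavage.
4. Run a doxycycline dilution series, with vector at every dose. Base your conclusion on conditions where the mutant proliferates and wild type is inhibited.
5. Confirm by blotting after a short induction that both proteins are made.

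Binding could still explain the mutant's effect at high dose. To test that, add a second catalytic substitution that preserves binding. Restored proliferation at similar protein levels would point to leftover cleavage.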